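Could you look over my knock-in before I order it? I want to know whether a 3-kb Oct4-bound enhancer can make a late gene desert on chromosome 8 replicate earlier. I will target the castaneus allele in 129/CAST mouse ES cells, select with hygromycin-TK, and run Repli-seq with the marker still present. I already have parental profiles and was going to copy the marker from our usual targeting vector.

Check that vector's promoter sequence first, and use human PGK. Standard vectors often carry mouse PGK, which can advance a late domain unaided, so your enhancer could get undeserved credit. Human PGK usually leaves timing alone while still giving hygromycin resistance, provided its transcript is short. End it with a polyA signal and avoid aiming it into a long gene.

No promoter is guaranteed neutral at a new site, so make a marker-only line too. Its CAST-minus-129 difference in log2(early/late) should match the parental difference across replicates. Otherwise, excise or redesign the marker.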